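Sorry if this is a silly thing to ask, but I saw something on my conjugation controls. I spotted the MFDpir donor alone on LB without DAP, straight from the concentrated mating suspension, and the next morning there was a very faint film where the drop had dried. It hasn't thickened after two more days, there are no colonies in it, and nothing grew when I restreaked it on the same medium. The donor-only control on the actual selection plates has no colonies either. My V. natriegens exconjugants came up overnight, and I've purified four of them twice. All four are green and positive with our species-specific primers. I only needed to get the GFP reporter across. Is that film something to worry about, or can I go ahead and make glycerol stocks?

Go ahead and make your glycerol stocks. That film is what you'd expect from a concentrated drop of donor cells drying onto the agar. There are enough cells to see without any growth, and carried-over DAP can let them manage a division or two before they lyse. A donor that could really grow without DAP would have thickened, formed colonies or grown on the restreak, and yours did none of those.

The control that matters most, donor alone on the selection plates, is clean. Your four isolates are also twice purified, green and confirmed as V. natriegens, so you have good evidence that the reporter is in the right host and nothing needs repeating.

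Grow each from a single colony in your usual salt-supplemented medium with the antibiotic and no DAP. Freeze them from late exponential phase, which takes only a few hours, in about 20% glycerol at −80 °C. Keep all four, use one as your working strain, and restreak from the freezer when you need it, because V. natriegens loses viability on plates in the fridge.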